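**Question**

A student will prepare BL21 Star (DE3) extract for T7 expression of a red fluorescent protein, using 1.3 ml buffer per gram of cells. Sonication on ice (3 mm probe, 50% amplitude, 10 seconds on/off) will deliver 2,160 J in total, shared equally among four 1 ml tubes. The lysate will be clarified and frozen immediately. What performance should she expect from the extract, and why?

**Model answer**

The large energy figure suggests a step pushed beyond its optimum, where unwanted effects outweigh further gains and output falls. That requires each portion of material actually to receive an excess. In this setup, about 1,070 J/ml lowers extract activity, and an hour at 37°C followed by another spin, known as run-off, then helps to restore it.

Here, however, 2,160 J is spread over 4 ml. Each tube receives 540 J/ml, which is the optimum, so there is no over-sonication loss to recover.

She should expect normally active extract. At this dose BL21 Star supports T7 expression well without run-off. She should add DTT to 3 mM, clarify at 12,000 × g for 10 minutes at 4°C, and flash-freeze the supernatant as planned.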